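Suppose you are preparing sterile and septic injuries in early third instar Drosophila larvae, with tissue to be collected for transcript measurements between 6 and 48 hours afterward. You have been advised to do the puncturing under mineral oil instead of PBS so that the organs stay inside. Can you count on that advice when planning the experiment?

You can count on oil as a workable medium, but not yet as a better one. Larvae wounded under it at about 72–78 hours after egg laying give usable samples across your window. The size of any advantage over PBS, and whether technique matters more, have not been established.

The procedure follows from what each measurement requires.

1. A sample requires a larva that retains its organs. In PBS, gut and fat body can escape through the hole, so the medium at the moment of puncture is the first thing to vary. Set 50 µL of mineral oil on eight layers of parafilm.
2. A septic wound requires bacteria where the needle enters, so coating comes first. For Enterococcus faecalis, dip larvae briefly in a PBS suspension at OD600 10 and then place them in oil. Sterile and unwounded groups go straight into clean oil.
3. Comparable samples require comparable wounds. Enter abdominal segment 7 or 8 from the side with a tungsten carbide needle tapering to 1 µm.
4. Handling must not distinguish the groups, so give all of them ten minutes in oil on ice, followed by fresh food.
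5. Sampled wounds must be real and contained. Remove larvae with extruded tissue, and require a melanized clot on each wounded animal.
6. Injury itself alters transcripts, so collect sterile-wounded and unwounded controls at each time. If you measure bacteria in whole larvae, add coated, unwounded animals to account for those swallowed or stuck outside.

Since yield is the number punctured multiplied by the fraction surviving intact with a clot, that fraction decides the medium. Before the main run, have one person alternate PBS and oil for about 30 larvae apiece, with the same needle, site and ice hold. Record extrusions and next-day survivors with clots. If both fractions are low, practice depth and handling. If both are high, keep your usual medium. If the oil fraction is clearly higher, adopt oil.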